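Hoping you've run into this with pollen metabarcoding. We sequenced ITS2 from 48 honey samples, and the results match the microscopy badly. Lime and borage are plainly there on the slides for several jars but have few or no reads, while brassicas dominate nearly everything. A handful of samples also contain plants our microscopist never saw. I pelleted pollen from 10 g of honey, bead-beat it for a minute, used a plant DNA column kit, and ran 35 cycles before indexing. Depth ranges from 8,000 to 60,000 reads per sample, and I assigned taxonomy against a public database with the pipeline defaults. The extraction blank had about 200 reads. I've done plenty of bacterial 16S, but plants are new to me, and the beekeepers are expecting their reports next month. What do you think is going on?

My best bet is amplification bias on top of real brassica abundance. Oilseed rape pollen is often plentiful, and 35 cycles magnifies differences in primer match, GC content and ITS copy number. Read percentages won't match grain percentages, but you can often recover the missing plants.

Check the pipeline first, because that's free. ITS2 varies in length, so 16S-style truncation and merging can discard whole taxa. Trim primers, turn off fixed truncation, and search the raw, unmerged reads against Tilia and Borago references. Confirm both are in your database, and BLAST the abundant unassigned variants. If the reads are there, reanalysis with a curated regional database may be all you need.

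If they're absent, it's PCR or uneven lysis. Put some bead-beaten pellet under the microscope, and if you see intact grains, try three or four one-minute rounds with cooling, then an hour with proteinase K. Meanwhile, amplify lime, borage and brassica leaf DNA separately. Poor amplification from clean DNA points to the PCR, so check for primer mismatches and try 3 to 5% DMSO. For the rerun, pool triplicate PCRs at 25 to 30 cycles if yield allows, and include a mix of those three DNAs to reveal competition. If ITS2 still misses them, add rbcL, which amplifies broadly but resolves fewer species. Deeper sequencing is unlikely to help much.

The extra plants could be rare pollen the slide count missed, misassignments or cross-contamination. Check whether they grow locally, including in gardens, and whether they appear in the blank or dominate a neighbouring well. A 200-read blank is reassuringly low, but treat unconfirmed taxa at similar counts as doubtful.

For next month, test fixes on six to eight of the worst jars before redoing all 48. Base any statement of main floral source on microscopy, remembering that lime pollen is underrepresented even in good lime honey, and report the DNA as plants detected, mostly by genus, without percentages.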